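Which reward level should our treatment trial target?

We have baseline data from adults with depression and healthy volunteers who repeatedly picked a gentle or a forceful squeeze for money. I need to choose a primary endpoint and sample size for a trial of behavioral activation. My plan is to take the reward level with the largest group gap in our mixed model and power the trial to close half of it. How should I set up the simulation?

Count the people in each group who chose the forceful squeeze every time before you pick an endpoint. These inflexible responders can be about three times as common among patients. They can create an apparent patient excess at low reward and conceal a high-reward deficit in everyone else, so your trial could target the wrong gap. Normal random effects may not absorb them.

Plot individual choices by reward, flag always-hard and always-easy people separately, and compare their frequencies using Fisher's exact test. Declare a primary analysis, then fit your model with and without them. Report both sets of group contrasts, with confidence intervals, at each reward and for high minus low.

Then simulate a mixture: a fraction p always chooses hard and the rest do so at rate f, giving a mean of p + (1 − p)f. If your endpoint concerns flexible responders, allow for losing about a quarter of patients. Remember that exclusion selects on the outcome and can itself enlarge a deficit. Findings differ between labs, so estimate p from your baseline data.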